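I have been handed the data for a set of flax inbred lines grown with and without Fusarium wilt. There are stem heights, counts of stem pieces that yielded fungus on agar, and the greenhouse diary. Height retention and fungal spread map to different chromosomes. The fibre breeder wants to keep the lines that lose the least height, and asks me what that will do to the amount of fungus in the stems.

I should correlate both traits with days to maturity in the uninoculated plants before answering. Different chromosomes suggest independence, but both traits could still follow development time. Multiplying the two correlations gives the association expected through that route alone. If slow lines retain less height and also carry less fungus, the product is positive, and keeping the least stunted would favour fungal spread. Verticillium in Arabidopsis can behave this way, with a correlation of about 0.3. Flax may differ, so I will take the signs from our own lines.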